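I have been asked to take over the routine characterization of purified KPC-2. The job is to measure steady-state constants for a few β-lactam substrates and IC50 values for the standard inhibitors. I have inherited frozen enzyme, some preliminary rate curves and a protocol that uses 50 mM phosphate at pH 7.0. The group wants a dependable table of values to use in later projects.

Before I thaw anything, I need to settle the buffer. Phosphate is a competitive inhibitor of this enzyme, with a Ki of around 7 mM. From Km,app = Km × (1 + [phosphate]/Ki), the inherited protocol could put Km about eight times too high, and I would expect inhibitors to look severalfold weaker too. More replicates would only make those values more precise.

I will work in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0. I should also check the storage buffer, because I want less than 0.5 mM phosphate reaching the assay.

I cannot assume HEPES is inert when concentrated. I will collect saturation curves from 10 to 100 mM buffer at one pH, adding NaCl to keep ionic strength equal so that salt effects cannot confuse me. If Km rises and kcat does not, I am seeing competition and must stay well below that buffer's Ki.

The evidence is firmest for cephalothin, so I will check my other substrates directly. Any phosphate values I keep for comparison with older work will be labeled apparent.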